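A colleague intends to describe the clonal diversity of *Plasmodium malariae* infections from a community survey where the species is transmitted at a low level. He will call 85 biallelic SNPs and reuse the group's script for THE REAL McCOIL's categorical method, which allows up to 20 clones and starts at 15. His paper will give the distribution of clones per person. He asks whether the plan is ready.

The inherited settings need revising, because they could add a false tail to his distribution. With those values, some single-clone samples in simulated low-transmission *P. falciparum* are estimated in the teens, although they show no heterozygous calls. This is known for simulated falciparum, and he should look for it in his own species.

He should set maxCOI to a locally realistic value, trying the largest clone count in earlier, independent local *P. malariae* reports if there are any. Too small a value would truncate real mixtures. The starting value must sit within the cap. He should then tabulate the final estimates against heterozygous calls, expecting about 1 wherever there are none.

Will the new cap certainly fix things? It may not. Capping at the true maximum does improve accuracy in the falciparum simulations, but a figure taken from field reports is only something to try, and it may just clip the bad estimates. The table will expose those either way. He should proceed with the revised run, state both settings, and report high estimates lacking heterozygous calls as likely artifacts.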